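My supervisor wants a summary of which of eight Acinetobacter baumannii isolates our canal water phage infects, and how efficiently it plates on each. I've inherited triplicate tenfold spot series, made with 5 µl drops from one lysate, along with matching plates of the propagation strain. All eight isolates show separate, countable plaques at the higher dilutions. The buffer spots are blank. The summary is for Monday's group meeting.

Is there anything here that the plates leave undecided? With this species, that happens when a lawn is untouched or clears without individual plaques, since the phage may nevertheless multiply in broth. Such a pair would need a small inoculum carried through liquid transfers and counted on a strain that does show plaques.

All eight of mine already have discrete plaques at high dilution. Each plaque grew from an infectious particle through repeated rounds of replication, and the buffer spots give no sign of anything arising from the lawns themselves. Infection is established, so three days of passaging would add nothing to this answer.

I'll calculate each titre as plaque count divided by the product of 0.005 ml and the dilution plated, written as a fraction. Dividing the mean titre on each isolate by the mean on the propagation strain gives its efficiency of plating. Monday's table will list all eight as hosts, with those ratios and the spread among replicates, labelled as measurements made on agar.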